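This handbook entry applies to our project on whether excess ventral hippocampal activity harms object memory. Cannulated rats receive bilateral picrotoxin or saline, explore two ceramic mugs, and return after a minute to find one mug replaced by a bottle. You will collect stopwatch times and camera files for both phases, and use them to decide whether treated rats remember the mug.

Most newcomers copy the published 150 ng per side and score preference alone, which can misidentify seizure effects as amnesia.

1. Pilot the dose, because labs get differing results. Even 100 ng can cause seizure signs in most unstressed rats.
2. Log shakes, twitches and convulsions from infusion onward, and reduce the dose if they occur, since they confound preference.
3. Compare mug sampling between treatments, because reduced exposure can resemble forgetting.
4. Include counterbalanced muscimol sessions, since even one-minute recognition can require the dorsal hippocampus.
5. Reserve memory claims for deficits without signs or reduced sampling.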